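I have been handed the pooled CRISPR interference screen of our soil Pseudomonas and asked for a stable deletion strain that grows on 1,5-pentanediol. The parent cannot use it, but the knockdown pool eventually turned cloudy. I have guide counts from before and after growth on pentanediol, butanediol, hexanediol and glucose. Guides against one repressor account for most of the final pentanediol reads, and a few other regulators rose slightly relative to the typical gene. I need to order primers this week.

What does that enrichment tell me? It is relative to cells that hardly divided, so the winner could be a miserable grower. Each cell also carries just one guide. If separate repressors shut off early and late steps, no cell in my pool had both lifted.

So I need a candidate partner before ordering. I will list every regulator with a normalized log2 enrichment above 1 and convincing agreement among guides, however far behind it sits. I will favor one that rises strongly on butanediol or hexanediol but not glucose. Then I will look next door for catabolic genes whose guides drop on that same diol, ideally covering steps the winner's targets do not.

My order will cover three in-frame deletion strains: winner, partner and double. The double cannot wait on the singles, since a necessary partner may do nothing alone.

Evidence for such pairs is thin, and no deletion supplies a missing enzyme. I will compare replicated growth curves with the parent on all three diols, and keep a single if it matches the double.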